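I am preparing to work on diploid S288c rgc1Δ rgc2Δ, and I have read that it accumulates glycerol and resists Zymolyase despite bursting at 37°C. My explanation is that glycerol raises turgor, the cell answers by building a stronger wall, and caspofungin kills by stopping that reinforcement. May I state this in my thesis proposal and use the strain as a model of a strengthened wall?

You may state that glycerol is the cause, but the turgor and reinforcement story must remain a hypothesis. Working from each observation to its conclusion shows where the boundary lies.

1. A cell's glycerol pool reflects what it makes and what it loses. In this diploid, export through Fps1 is impaired, and unstressed cells carry several times the normal amount.

2. If that excess causes the phenotypes, stopping production should relieve them. It does. Removing GPD1 and GPD2 together relieves heat-induced lysis, Mpk1 activation and caspofungin sensitivity, although removing just one does not stop lysis. Overexpressing FPS1 also suppresses lysis, which ties it to export.

3. Extra solute would be expected to draw in water and raise turgor. That makes your explanation the likely one, but a glycerol assay does not measure pressure.

4. In a Zymolyase assay, A600 falls as digested cells burst. The mutant's slower fall shows lower digestibility. A wall could resist enzymes while being mechanically weaker, so strength does not follow.

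5. Caspofungin sensitivity depends on glycerol, but that dependence does not show that the drug works by preventing reinforcement.

Build the project on the first two steps, and confirm them in your own stocks. Assay intracellular glycerol per A600 in unstressed log-phase YPD cultures of the mutant, wild type and fps1Δ. Wash cells grown at 30°C, suspend them in water near A600 0.7, and follow lysis in 150 µg/ml Zymolyase 20T, including wild type and enzyme-free samples. Then make the homozygous gpd1Δ gpd2Δ derivative and retest all three phenotypes. Put the same deletions into a known wall mutant, because they might help it too.

Write that retained glycerol causes wall stress, probably through increased turgor. Describe the strain as a model of glycerol retention, and make direct measurements of pressure and wall mechanics an aim of the proposal.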